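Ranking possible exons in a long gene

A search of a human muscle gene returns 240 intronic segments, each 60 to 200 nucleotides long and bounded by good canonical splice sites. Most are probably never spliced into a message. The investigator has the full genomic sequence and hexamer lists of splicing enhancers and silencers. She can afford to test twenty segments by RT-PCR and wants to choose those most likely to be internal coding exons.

Score each candidate against its own introns. Real exons tend to have more enhancers and fewer silencers than their surroundings, whereas most pseudo-exons resemble theirs. Counting inside the candidate alone rewards any segment that happens to lie in a favorable region.

Working on the sense strand, trim 3 nucleotides from each end of the candidate. Take 100 intronic nucleotides on each side, skipping the 20 just upstream and the 6 just downstream, where splice signals bias composition. For each motif list, scan the three segments separately and count every covered position once. With De as the covered fraction of the exon and Di as that of the pooled flanks, calculate

score = (De − Di) / max(De, Di).

Assign zero if both fractions are zero. Favor positive enhancer scores and negative silencer scores, starting with cutoffs near +0.14 and −0.22 and tuning them by cross-validation on known exons and pseudo-exons. Silencers gain most from this treatment.

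Judge candidates in antisense Alu elements against Alu pseudo-exons, because even unspliced copies are poor in silencers. A weak score does not exclude a young or rarely included exon.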